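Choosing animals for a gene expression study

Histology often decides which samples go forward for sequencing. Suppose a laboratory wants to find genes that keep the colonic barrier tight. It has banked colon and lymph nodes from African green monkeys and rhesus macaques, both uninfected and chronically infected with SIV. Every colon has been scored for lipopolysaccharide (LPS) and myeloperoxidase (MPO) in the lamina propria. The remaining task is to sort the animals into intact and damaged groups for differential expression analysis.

Assign the groups within each species. Healthy green monkeys carry as much colonic LPS and MPO as some chronically infected rhesus, despite an intact epithelium. A pooled cutoff would call them damaged, and species differences would then pass for barrier genes.

Subtract the uninfected mean of the same species from each score, and weigh the difference against variation between animals. Then measure epithelial breaks with claudin-3 and stain an axillary node for LPS. Label an animal damaged when raised staining accompanies breaks and distant LPS. Stable staining, continuous epithelium and a clean node place it in the intact group.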